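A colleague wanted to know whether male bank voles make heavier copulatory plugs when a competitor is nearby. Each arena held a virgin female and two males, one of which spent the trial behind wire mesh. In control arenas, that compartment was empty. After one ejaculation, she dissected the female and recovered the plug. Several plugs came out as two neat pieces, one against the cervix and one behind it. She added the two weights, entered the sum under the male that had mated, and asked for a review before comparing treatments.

Her entries are correct. A plug in two pieces calls for caution when two males have ejaculated into the same female. The cervical piece can then contain material from both, so even a neat break cannot be read as the boundary between them. Individual masses have to be left missing in such cases, and plug size estimated from separate single matings.

In these arenas, the competitor stayed behind mesh and the female had never mated before. He may have influenced how much the other male deposited, which is the question being asked, but he could not have added any material himself. Both pieces belong to the male that mated, and their sum is the mass of his recovered plug.

She should keep the position and weight of each piece in her records, use the total as the response, and include broken plugs alongside intact ones. There is no need for isotope labelling or additional matings. The comparison between competitor and control arenas can go ahead as planned.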